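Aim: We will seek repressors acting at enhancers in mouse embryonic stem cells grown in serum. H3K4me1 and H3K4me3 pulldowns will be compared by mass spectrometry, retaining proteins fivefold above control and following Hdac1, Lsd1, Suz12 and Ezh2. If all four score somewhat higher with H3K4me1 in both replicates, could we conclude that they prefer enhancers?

Reviewer's comment: Your control threshold deals with nonspecific background, which most readers would query first. The weaker link is that one signature establishes membership of a class. Outsiders can share such a signature, and their properties are then ascribed to the class. In mouse mouth tissue, a genetic label trusted for Merkel touch cells in skin marks other cells, whose pressure responses get misattributed.

Likewise, you would be ascribing promoter silencing machinery to enhancers. Suz12 and Ezh2 belong to PRC2, which binds bivalent promoters, and a slight H3K4me1 excess is just what it gives in this system.

Histone ChIP-MS reflects the marks over the full extent of binding, whatever feature lies under the peak. Polycomb extends through broad regions with comparably little of either mark, so it nearly ties, in every replicate. Please flag all PRC1 and PRC2 subunits as unreliable, and describe these two calls as possible binding around repressed promoters. For Hdac1 and Lsd1, report the score ratios, treat near ties as ambiguous, and compare their ChIP-seq profiles with both marks before claiming a preference.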